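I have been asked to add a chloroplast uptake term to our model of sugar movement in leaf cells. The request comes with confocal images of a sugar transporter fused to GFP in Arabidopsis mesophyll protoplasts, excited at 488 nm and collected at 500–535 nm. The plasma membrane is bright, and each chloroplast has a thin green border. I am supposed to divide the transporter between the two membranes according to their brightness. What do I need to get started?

I should measure the border's fluorescence lifetime before giving the envelope any share. Chloroplasts can produce a green outline themselves at these settings, even though chlorophyll peaks in the red, so I could be modeling a route that does not exist. I will compare green-channel lifetimes at the border, plasma membrane and chloroplast interior. GFP typically gives 2–3 ns, and autofluorescence usually decays faster. If the border lacks the plasma membrane's GFP lifetime, these images justify no uptake term. Even a match leaves the exact membrane and transport activity to be established.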